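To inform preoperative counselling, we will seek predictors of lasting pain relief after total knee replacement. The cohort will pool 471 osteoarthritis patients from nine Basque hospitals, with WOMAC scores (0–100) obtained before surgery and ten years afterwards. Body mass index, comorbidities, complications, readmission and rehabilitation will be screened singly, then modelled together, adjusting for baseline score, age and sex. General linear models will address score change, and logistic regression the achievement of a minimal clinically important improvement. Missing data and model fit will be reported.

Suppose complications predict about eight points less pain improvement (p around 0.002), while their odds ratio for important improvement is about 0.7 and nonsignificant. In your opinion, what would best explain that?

It helps to put both results on one scale. Eight points at p around 0.002 implies a standard error of about 2.6. Assuming a residual standard deviation of roughly 20 to 22, that fits about 70 to 90 patients with complications. If around three quarters of patients achieve important improvement, the standard error of the log odds ratio would be roughly 0.3, giving your 0.7 an interval of about 0.4 to 1.3. A uniform eight-point shift would predict an odds ratio of roughly 0.5 to 0.55, comfortably inside that interval.

The responder outcome also tends to saturate. Typical pain gains are roughly 30 to 35 points, against a threshold of perhaps 20, so many patients can lose eight points and still count as successes. The linear model registers those losses, whereas the logistic model sees only threshold crossings.

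Correlation within hospitals could make the linear result look too precise. However, its variance would have to be understated about 2.5-fold to lose significance. Complications vary among patients within each hospital, so modest clustering is unlikely to do that, and it would affect both models. Adding hospital as a term would check this easily.

The best explanation is loss of information and power from dichotomising the score. The two estimates agree in direction and are compatible in size. For counselling, I would say that complications are associated with about eight points less long-term pain relief, that most affected patients probably still improve meaningfully, and that the reduction in their chance of doing so is imprecisely estimated.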